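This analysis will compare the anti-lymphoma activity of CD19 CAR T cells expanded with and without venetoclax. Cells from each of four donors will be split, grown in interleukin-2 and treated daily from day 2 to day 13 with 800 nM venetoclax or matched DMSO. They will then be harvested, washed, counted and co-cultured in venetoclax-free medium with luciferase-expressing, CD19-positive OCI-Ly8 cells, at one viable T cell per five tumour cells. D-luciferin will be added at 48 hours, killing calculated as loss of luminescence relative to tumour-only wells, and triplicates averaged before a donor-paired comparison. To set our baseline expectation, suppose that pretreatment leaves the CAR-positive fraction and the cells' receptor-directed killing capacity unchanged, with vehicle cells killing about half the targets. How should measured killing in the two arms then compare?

Luminescence falls whatever the cause of tumour loss, so nonspecific toxicity from pretreated cells would be scored as killing. To separate the arms, however, it would have to be both substantial and greater after venetoclax. Washing and transfer into fresh medium should dilute free drug by roughly a thousandfold or more, to below about 1 nM. The cells themselves can carry little, since ten thousand T cells occupy only a few nanolitres, against roughly 200 microlitres in a typical well. Even hundredfold accumulation within them would release only about 1 to 2 nM, which is unlikely to shift killing appreciably.

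At one T cell per five targets, receptor-independent killing and nutrient competition should also be small, and both arms share the same donor, stimulation and interleukin-2 exposure. Counting viable cells corrects for any losses during treatment, and 50% killing leaves room to see a change in either direction.

Both arms should therefore show about 50% killing, with donor-paired differences scattered around zero.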